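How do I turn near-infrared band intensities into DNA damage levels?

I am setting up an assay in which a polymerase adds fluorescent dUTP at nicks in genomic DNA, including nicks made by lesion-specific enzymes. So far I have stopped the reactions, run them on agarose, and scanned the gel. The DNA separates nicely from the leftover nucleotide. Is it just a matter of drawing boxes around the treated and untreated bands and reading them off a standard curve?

Clean up the reactions on P30 gel-filtration spin columns first. Your boxes may enclose fluorescent impurities from the nucleotide stock, which can move with genomic DNA however good the separation looks. A standard curve counts that light as incorporation, so amounts come out too high and fold changes too close to one. Redo your earlier measurements or call the amounts upper limits.

Here is the whole workflow.

1. Match the label to your input. Use Atto680-dUTP for 100–500 ng. For less, use CF680R-dUTP, whose signal is roughly an order of magnitude stronger. Expect impurities routinely with CF680R and in some batches of Atto680.

2. Set up one control omitting polymerase and another omitting DNA, keeping the dye at full strength. If your lesions are embedded ribonucleotides, combine RNase HII digestion and labeling in a single tube, and prepare a partner without RNase HII.

3. Stop everything and apply it to the columns, controls included. Collect and load the flow-through, which contains your DNA.

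4. For each dye batch, run uncleaned controls too. The no-DNA lane exposes comigrating material, while the no-polymerase lane also shows material clinging to DNA. Cleanup should leave both virtually empty; otherwise, do it again. Omit columns only when the uncleaned controls are trivial compared with your faintest sample. The evidence extends only to these two dyes on agarose, so apply this test to other dyes, suppliers, or gels.

5. Quantify DNA after the spin, since yields vary, and include dye standards in the gel. Dye per microgram equals (sample intensity − no-polymerase intensity) / (standard curve slope × micrograms in the band). For ribonucleotides, subtract the partner's value to discount existing nicks.

6. Blend damaged and control DNA in different proportions at a fixed total mass, and confirm a linear response.

Because polymerase can add multiple dyes at one site, absolute lesion counts require calibration with DNA of known nick density. Otherwise, report relative levels.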